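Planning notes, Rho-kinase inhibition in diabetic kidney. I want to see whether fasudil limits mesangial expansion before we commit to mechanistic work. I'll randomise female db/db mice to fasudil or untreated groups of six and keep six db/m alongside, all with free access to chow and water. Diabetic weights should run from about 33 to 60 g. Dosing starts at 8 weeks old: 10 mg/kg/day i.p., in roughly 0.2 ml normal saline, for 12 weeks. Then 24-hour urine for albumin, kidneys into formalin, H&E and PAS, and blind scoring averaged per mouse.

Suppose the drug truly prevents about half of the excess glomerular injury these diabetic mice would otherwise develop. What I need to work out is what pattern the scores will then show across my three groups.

By 20 weeks of age, untreated db/db mice should have clear PAS-positive mesangial expansion, while db/m mice should show little. The gap between those groups is the excess injury available for fasudil to prevent.

Only the fasudil group gets injections, so could the saline or handling move its scores? The volume is roughly 3–6 ml/kg, containing about 2 mg of salt. These polyuric mice drink several millilitres or more daily and eat roughly tens of milligrams of salt in their chow, so 0.2 ml adds very little. With water freely available, there is no sustained dehydration for it to correct. Daily handling causes brief stress, but that is unlikely to shift matrix accumulation much against twelve weeks of severe hyperglycaemia. Neither should create or hide an effect of this size.

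Dosing by current weight gives 0.33–0.60 mg per mouse per day. Blind scoring with one average per animal gives six independent values per group. Individual diabetic mice will probably overlap between groups, and whether the difference reaches significance will depend on that scatter.

I expect db/m to score lowest, untreated db/db highest, and fasudil-treated db/db roughly halfway between, provided the score rises about in proportion to injury. For illustration, if db/m average 0.5 and untreated db/db average 2.5, the fasudil group should average about 1.5, showing partial protection with scores still above the non-diabetic level.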